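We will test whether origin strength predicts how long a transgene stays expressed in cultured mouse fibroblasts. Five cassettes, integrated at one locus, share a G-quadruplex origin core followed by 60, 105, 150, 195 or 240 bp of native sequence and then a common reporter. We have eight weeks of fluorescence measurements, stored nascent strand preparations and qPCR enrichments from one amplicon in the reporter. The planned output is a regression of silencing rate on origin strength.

We will remeasure strength before fitting. The existing amplicon lies nearer the initiation peak in shorter cassettes, which could inflate their values up to roughly twofold and create or mask a slope.

Amplicon midpoints will instead lie 330 bp beyond the last required quadruplex, at 270, 225, 180, 135 and 90 bp into the reporter, respectively. Values will be calibrated on genomic DNA and normalised to an endogenous origin. Because this bias is thinly documented, we will also plot enrichment against distance. Cassettes with shifted or broadened profiles will be reported separately.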